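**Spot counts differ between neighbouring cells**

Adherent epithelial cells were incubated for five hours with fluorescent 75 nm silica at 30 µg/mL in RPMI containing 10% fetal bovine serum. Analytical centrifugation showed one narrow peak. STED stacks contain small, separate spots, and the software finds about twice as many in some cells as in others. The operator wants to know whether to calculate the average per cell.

Routine spot counting after a suspension check can fail when cells meet silica without serum, because large agglomerates may develop on their surfaces, saturate the detector, and prevent segmentation. Here the exposure medium contained serum, and the spots are separate, so that concern does not apply.

Continue as normal. Use the same deconvolution, Otsu thresholding, and watershed procedure throughout, accepting only objects entirely within each cell's filled outline. Uptake ordinarily varies between cells, so keep both high and low counts, and report mean objects per cell with the spread.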